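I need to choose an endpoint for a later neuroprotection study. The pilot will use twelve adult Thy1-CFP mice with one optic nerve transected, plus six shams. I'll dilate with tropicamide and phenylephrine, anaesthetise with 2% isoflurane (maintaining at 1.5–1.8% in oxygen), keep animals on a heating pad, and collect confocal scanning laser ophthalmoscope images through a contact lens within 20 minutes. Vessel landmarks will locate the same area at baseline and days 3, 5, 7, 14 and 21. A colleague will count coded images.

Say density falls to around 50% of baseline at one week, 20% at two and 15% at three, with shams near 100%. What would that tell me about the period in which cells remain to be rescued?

I start with the Thy1 promoter, which has to keep making CFP for a cell to be counted. Could isoflurane turn it down? Brief exposures would have to push most cells below detection, despite their existing pool of fairly stable protein. The shams receive the same anaesthesia and stay near 100%, so I can dismiss that.

Axotomy itself does reduce Thy1 expression, and shams cannot control for it. A living cell could therefore fade before it dies. To change the broad interpretation, though, a large population would have to survive unseen for a week or more. Adult mouse ganglion cells ordinarily die quickly after transection close to the eye, with roughly half or more gone by one week and most by two. These figures fit that course, leaving little room for a large hidden population, although dimming could move the curve somewhat earlier.

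Then I follow the CFP after death. Some enters microglia with the debris, and those cells can be counted as survivors. A few percent of baseline would matter when only 15% remains, but would barely alter the main decline. I would trust the steep part more than the exact height of the tail.

I would read this as showing that the opportunity for rescue lies mainly in the first week and is largely gone by day 14. It is an approximate limit, since a visible cell may already be committed to death and a dim one may still be recoverable. Only delayed-treatment groups can establish the last effective starting time. I would begin treatment at injury or within about three days, use day 7 to detect slowed loss, and take day 14 as the main endpoint. I would add terminal RBPMS counts, particularly in the treatment study, to distinguish preserved cells from preserved CFP expression.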